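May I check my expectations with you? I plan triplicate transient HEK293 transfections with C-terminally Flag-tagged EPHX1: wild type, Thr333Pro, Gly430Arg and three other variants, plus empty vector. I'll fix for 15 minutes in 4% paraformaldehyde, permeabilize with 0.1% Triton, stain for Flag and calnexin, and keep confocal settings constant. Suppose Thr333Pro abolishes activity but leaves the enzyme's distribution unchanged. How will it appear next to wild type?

Your Flag signal reports where accessible epitope sits, and an inactive enzyme binds the antibody just as well as an active one if its tag is intact. EPHX1 is held in the endoplasmic reticulum by an N-terminal membrane anchor, so losing catalysis need not move it. Calnexin will outline that compartment whether or not EPHX1 is present, while the empty vector shows how much Flag-channel signal comes from background or bleed-through.

One concern is that Flag could itself misdirect the protein or make it clump. To mislead you, it would have to disturb the variant differently from wild type, or disturb both enough to conceal a difference. An eight-residue tag at the opposite end from the anchor is unlikely to do either. Every construct carries it, and a clean reticular wild-type pattern would argue strongly against a general tag artefact.

Expression level is a more likely source of visible differences. Transiently transfected cells vary widely, and the brightest can develop dense ER patches with any overexpressed membrane protein. A proline substitution could also reduce stability and dim the signal. Neither should obscure the distribution if you compare unsaturated cells of similar, moderate brightness. Your fixation and Triton treatment are suitable for retaining the protein and exposing the tag.

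Under your supposition, Thr333Pro should look essentially like wild type: a lacy cytoplasmic network, denser around the nucleus and often outlining the nuclear envelope, overlapping calnexin and sparing the nuclear interior. Brightness should be similar if abundance is unchanged, and empty-vector cells should show calnexin with only background Flag staining. The images would support preserved ER localization, but would say nothing about activity and would not prove normal folding, so the loss of function has to come from your enzyme assay.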